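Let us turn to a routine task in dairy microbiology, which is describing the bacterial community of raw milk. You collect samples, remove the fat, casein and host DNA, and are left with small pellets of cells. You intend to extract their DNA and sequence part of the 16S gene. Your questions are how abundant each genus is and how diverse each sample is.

You can only count the cells you open. Beads alone, even at high speed, tend to return smaller shares of Staphylococcus and Streptococcus and lower Shannon diversity than enzymes followed by beads. The likely reason is that enzymes loosen walls that withstand impact. Your amplicon yield can look excellent either way.

So digest first. Using the DNeasy PowerFood Microbial kit, take up the pellet in 450 µL Solution MBL containing lysozyme and 100 U mutanolysin. The lysozyme dose is unsettled, but 25 µg/mL final is reasonable if you record it and hold it constant. Give this 30 minutes at 37 °C. Then add 10 µL of 12.5 mg/mL proteinase K and give it 30 minutes at 55 °C, mixing at 350 rpm both times. Waiting longer gains little.

Next, heat to 70 °C for 10 minutes, move the lysate to a PowerBead tube and beat it in a FastPrep-24. Complete the column purification, since skipping beads or column can cost most of your yield. Add 35 µL PCR-grade water, allow one minute at room temperature, and elute for one minute at 13,000 × g.

Notice that I gave no beating speed. Harsher does not always mean more accurate. Run a known mixture of intact staphylococci, streptococci, Gram-negatives and Corynebacterium through the whole procedure, varying only the beating. Compare 10 seconds at 4 m/s with six half-minute bursts at 6.5 m/s, iced for a minute midway. Adopt the setting that better reproduces the mixture.

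When you amplify, use just enough first-stage cycles for your sparsest samples, because more will erode diversity.

Finally, the evidence is limited and laboratories disagree, so test this yourselves. Split one milk into replicates with and without digestion. Examine genus proportions, generalized UniFrac distances and effective Shannon diversity, exp(−Σ p ln p), over taxon proportions p. Keep any lysis step whose removal changes these beyond replicate variation.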